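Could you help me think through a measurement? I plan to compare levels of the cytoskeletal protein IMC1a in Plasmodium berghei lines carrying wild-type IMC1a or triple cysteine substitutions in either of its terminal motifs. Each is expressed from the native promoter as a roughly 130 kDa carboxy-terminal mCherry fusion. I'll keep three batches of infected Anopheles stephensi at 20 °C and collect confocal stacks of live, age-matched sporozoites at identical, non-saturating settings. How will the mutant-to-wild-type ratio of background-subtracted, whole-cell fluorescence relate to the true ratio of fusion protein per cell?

Whole-cell fluorescence depends on the number of fusion molecules, the fraction with a mature chromophore and the brightness of each. The ratio tracks abundance if the last two are similar between lines.

The substitutions could conceivably impair mCherry, especially those near the carboxy terminus. However, they lie outside its independently folding barrel, and mCherry has no cysteines with which the motifs could form disulfides. Its pKa of roughly 4.5 is far below cytoplasmic pH, so moving from the cortex to the cytosol should barely affect it. Mimicking a twofold drop would require half the tags to go dark or all to lose half their brightness, and there is no likely mechanism for either.

Maturation is a competition between rates. At 20 °C it should take roughly one to a few hours, whereas sporozoites develop and retain their cytoskeleton over days. With a one-hour maturation half-time, a protein with a two-day half-life would be about 98% mature at steady state, and a mutant with a ten-hour half-life about 91%. That biases the ratio by roughly 7%, against a nearly fivefold real difference. A large error would require most of the mutant protein present to be only hours old, which is unlikely once it is assembled into the network.

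Cleavage could leave fluorescent mCherry behind after IMC1a is degraded, understating a loss. It would have to supply a substantial share of the signal to matter, and should then be apparent as diffuse fluorescence. Nothing described suggests this.

The fluorescence ratio should therefore approximate the true ratio of fusion protein per cell, so a mutant at 30% of wild-type signal contains about 30% as much. The appropriate measure is intensity summed over the entire cell and stack, since mean intensity would also reflect changes in cell size.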